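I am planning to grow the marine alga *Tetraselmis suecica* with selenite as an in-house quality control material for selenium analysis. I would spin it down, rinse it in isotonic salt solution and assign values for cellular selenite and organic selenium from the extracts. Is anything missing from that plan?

Your rinse contains no phosphate. Such rinses leave extra extract selenite in *Effrenium voratum* and non-calcifying *Gephyrocapsa huxleyi* (stationary phase, 100 µg Se/L), making "cellular" selenite depend on preparation.

To see whether *Tetraselmis* behaves similarly, give triplicate pellets from one culture three matched centrifugal washes with or without 25 mM phosphate, then compare peaks per recovered cell. Neither wash locates the selenite, so record both values. Stay with plain saline if selenite is unchanged or organic peaks shrink. If only selenite declines, use phosphate for your organic selenium material.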